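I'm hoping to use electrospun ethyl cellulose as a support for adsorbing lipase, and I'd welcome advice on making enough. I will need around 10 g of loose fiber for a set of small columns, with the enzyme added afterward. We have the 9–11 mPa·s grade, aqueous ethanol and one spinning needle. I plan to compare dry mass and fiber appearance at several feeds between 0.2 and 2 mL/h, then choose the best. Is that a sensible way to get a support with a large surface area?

Put a downward run at 150 mL/h into your comparison. Conventional slow feeding gives a little solid, beaded fiber, while that rate gives about 4 g in ten minutes, with pores and close to three times the surface area. You would be unlikely to find it by widening your range gradually, because clogging and an unstable cone appear as you approach 10 mL/h, making it seem that you have reached the limit.

1. For each 100 g of solution, dissolve 20 g of your polymer in 64 g of ethanol plus 16 g of water. Stick to this composition and the settings below, since there is no assurance that the behavior carries over to others.
2. Set up in a fume hood at roughly 25 °C and 40% humidity, with a 22 G needle facing down, a collector 20 cm below and 15 kV applied. A horizontal needle gives agglomerated, poreless fibers at 30 mL/h and only incipient pores at 150 mL/h.
3. Collect separate ten-minute samples at 1, 30 and 150 mL/h. Do the last even if the jet keeps cutting out at 30. At the top rate, you should see the cone withdraw into the needle and the jet flow continuously. Confirm that the pump is still advancing.
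4. Dry and weigh the samples, and divide each mass by the polymer delivered, which is 20% of the solution mass. Expect about half at 30 mL/h and about 80% at 150 mL/h.
5. Use microscopy to look for beads, fusion and pores.

The fast fibers are about 6 μm thick, compared with 3.5 μm, and are somewhat weaker, so pack them gently. Measure lipase binding on a small portion before filling every column.

If the deposit is wet or stuck together, confirm the recipe and drop to 100 mL/h, returning to slow feeds if that is no better. If you get a steady jet and distinct, bead-free fibers near the expected yield, stay at 150 mL/h and try a longer collection toward your 10 g.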